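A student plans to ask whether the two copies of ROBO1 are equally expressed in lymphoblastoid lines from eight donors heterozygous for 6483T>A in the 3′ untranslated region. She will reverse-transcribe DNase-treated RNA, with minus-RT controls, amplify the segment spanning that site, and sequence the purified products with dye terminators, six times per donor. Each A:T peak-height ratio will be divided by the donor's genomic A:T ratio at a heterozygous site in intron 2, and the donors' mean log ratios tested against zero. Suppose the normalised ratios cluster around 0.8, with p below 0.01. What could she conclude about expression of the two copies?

In dye-terminator sequencing, a peak's height depends both on how much of that template is present and on how readily the polymerase incorporates the terminator at that position. Incorporation varies with the neighbouring bases, so a true 1:1 mixture can easily give peaks that differ by 20% or more. Dividing by a genomic ratio removes this bias only if the genomic measurement shares it, which means reading the same site in the same direction.

Here the reference lies in intron 2, in a different sequence context with its own bias. If equal amounts of the two alleles read as 0.9 at position 6483 and 1.1 at the intronic site, perfectly equal expression would give a normalised ratio of about 0.8. Every donor is measured at the same two sites, so all eight would share that offset. Sequencing six times makes the offset more precise, and the small p value shows only that it is consistent. The DNase treatment and minus-RT controls deal with contaminating DNA but leave this bias untouched.

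She should amplify each donor's genomic DNA across 6483T>A itself and normalise to that. Because the site is in the 3′ untranslated region, the same primers will usually serve for both templates.

As designed, the experiment would not tell her whether the two copies are equally expressed, because 0.8 could arise entirely from the difference between the two sites.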